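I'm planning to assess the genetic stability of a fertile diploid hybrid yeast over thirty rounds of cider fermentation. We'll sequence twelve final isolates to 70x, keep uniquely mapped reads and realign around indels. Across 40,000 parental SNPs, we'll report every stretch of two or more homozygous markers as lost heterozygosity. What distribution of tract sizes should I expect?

You'll be looking for a few changes among a huge number of unchanged positions. In any such search, infrequent misreadings can supply much of what seems new. Virologists meet this when RNA from a mosquito's artificial bloodmeal carries rare base changes, probably from oxidation, that pass quality filters and pose as viral diversity.

Your likely equivalent is a few neighbouring markers miscalled together, perhaps because they share reads. You may well see an excess of tiny tracts, suggesting frequent gene conversion and making the strain seem less stable than it is. How large an excess has to be measured.

Your depth, mapping and realignment don't make tracts below ten SNPs dependable. Pairs and triplets are the worst, probably because of diploid genotyping errors. Plot only runs of at least ten, noting that this misses real short conversions, and list the rest as unconfirmed. Sequence all four spores of one tetrad from several isolates, where true losses should appear in every spore. Then adjust your minimum to the SNP count from which the spores always agree.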